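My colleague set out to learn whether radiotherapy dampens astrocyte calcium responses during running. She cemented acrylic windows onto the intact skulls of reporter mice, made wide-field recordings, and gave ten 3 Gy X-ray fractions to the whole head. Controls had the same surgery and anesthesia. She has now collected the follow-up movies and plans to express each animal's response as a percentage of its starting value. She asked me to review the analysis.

Every such movie reflects both the cortex and the window, and a clinical X-ray course can degrade an implanted acrylic and dental cement assembly. Added background and blur reduce ΔF/F, just as quieter astrocytes would. Her percentages cannot separate these explanations, because the starting movies and all the control movies came through unirradiated windows.

I recommend repeating the experiment with the order reversed. She should randomize age-matched mice, complete radiation or sham anesthesia, and only then implant both groups, once scalp condition and weight allow. After recovery and a week of head-fixation training, she should compare the groups at equal times since surgery. She loses each animal's starting value, but no window receives any dose.

Meanwhile, she can inspect raw fluorescence, reflectance, and vessel sharpness in her existing movies. That check matters because the evidence for this damage is slim and its size is unknown. After hemoglobin correction, uniform loss across frequencies would suggest optics, while selective loss above the noise floor would favor biology. A decline could be real, but these movies alone cannot establish it.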